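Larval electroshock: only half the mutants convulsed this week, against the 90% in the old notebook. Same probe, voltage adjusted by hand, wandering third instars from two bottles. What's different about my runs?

Most likely your larvae are getting less current, since the same probe can deliver quite different shocks depending on voltage and contact. I'd check these in order:

- Hand adjustment may leave you below the old dose. Match the notebook's voltage and duration, verify the output on an oscilloscope, and leave it fixed.
- Surface liquid shunts current, and probes bend and corrode. Rinse and blot each larva, clean the wires, check their spacing, and place both lightly across the anterior dorsal surface over the CNS.
- Your scoring may be stricter. Find out what counted as a convulsion, then film the trials and time recovery to normal crawling.
- The stock may be contaminated or include heterozygotes. Check larval balancer markers and score the bottles separately, using actively wandering larvae from uncrowded cultures at the original temperature.

The quickest test is to shock about fifteen mutants and fifteen controls at each of three voltages spanning the old setting, once per larva. If mutants approach 90% while controls still recover quickly, it was the dose. If one bottle lags, suspect that culture. If both stay low, restart from a backup stock and include a known sensitive line such as bang senseless.

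Check your sample size too, since five out of ten is too few to distinguish confidently from nine out of ten.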